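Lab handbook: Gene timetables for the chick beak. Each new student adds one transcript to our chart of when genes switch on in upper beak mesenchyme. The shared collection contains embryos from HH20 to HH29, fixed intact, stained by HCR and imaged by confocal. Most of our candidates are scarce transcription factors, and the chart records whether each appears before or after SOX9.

1. Freeze unfixed, staged heads in OCT. Intact fixed embryos can hide faint early expression, wrongly placing a candidate after SOX9.
2. Cut serial 12–20 µm sections across the beak, so small domains are included.
3. Fix on the slide and run HCR for both genes, so their dates are comparable.
4. Score several embryos against adjacent no-probe sections to exclude background.
5. Test younger stages until sections are negative. Include stages blank in whole mount, since neither extra probe nor bright limbs validates those blanks.
6. Record dates for each preparation, because this precaution rests on limited mouse evidence.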